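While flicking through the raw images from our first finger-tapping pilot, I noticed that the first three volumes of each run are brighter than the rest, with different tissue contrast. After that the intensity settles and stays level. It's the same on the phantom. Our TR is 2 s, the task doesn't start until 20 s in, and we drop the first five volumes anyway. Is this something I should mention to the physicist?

No, that's normal. You're seeing the magnetisation settle to its steady state. The first excitation acts on fully relaxed tissue and gives the most signal, but a 2 s TR doesn't allow complete recovery, so the intensity falls over the next few volumes before levelling off. Tissues recover at different rates, which explains the changing contrast, with CSF looking especially bright at first. The phantom does the same because the same physics applies.

Dropping five volumes removes the first 10 s, comfortably covering the three bright ones and leaving another 10 s of baseline before tapping begins. Many scanners discard these volumes automatically, which is why you may not have seen them in other datasets.

Just make sure your event timings match the trimmed data. If the task starts 20 s after the first saved volume, its onset becomes 10 s once you've removed five. Any motion or other confound files must cover the same volumes as the images. If you use fMRIPrep, note that it flags the initial volumes but leaves them in its output, so you still need to drop them or model them out. With the timings lined up, you can carry on with the protocol as it is.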